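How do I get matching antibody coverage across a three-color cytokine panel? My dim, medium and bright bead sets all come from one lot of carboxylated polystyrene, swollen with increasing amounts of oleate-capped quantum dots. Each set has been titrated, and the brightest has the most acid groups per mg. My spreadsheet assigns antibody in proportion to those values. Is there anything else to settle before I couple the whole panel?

Yes, replace the titration column, because your brightest set could have the fewest usable sites. Oleate-capped dots end up concentrated at the bead surface and probably tie up carboxyls there. Meanwhile their ligands seem to add groups that a titration counts but an amine cannot reach. Swollen beads may retain only around a third of their former capacity, so the parent lot is no guide either. That estimate has a narrow basis in a single non-crosslinked system and cannot predict how your three doses will behave.

What matters most is measuring each finished set with a releasable reporter:

1. Set out replicate portions of about 5 mg for every set, the parent lot and beads swollen without dots. Add matching tubes that will get no EDC, to reveal simple sticking.
2. Activate with excess EDC/sulfo-NHS in MES (pH 5) for an hour.
3. Change to phosphate (pH 8) and incubate overnight with N-APPA or another pyridyl disulfide amine. Verify saturation with a higher dose.
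4. Wash thoroughly, then give the beads 45 minutes in about 4 mM TCEP.
5. Centrifuge, save the supernatant and add two washes to it. Measure the liberated 2-thiopyridone at 343 nm. Keeping beads out of the cuvette is essential, since they scatter and each set absorbs differently.
6. Convert with nmol/mg = 10⁶AV/(εlm), using blank-corrected absorbance A, total volume V in mL, ε = 8,000 M⁻¹cm⁻¹, path l in cm and bead mass m in mg.

These values are ceilings, since an antibody is far larger than the reporter. Run a small antibody dilution series on each set and choose the inputs that give comparable coverage. If one set plateaus early, more antibody will not restore its missing sites, so match the others to the level it can reach.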